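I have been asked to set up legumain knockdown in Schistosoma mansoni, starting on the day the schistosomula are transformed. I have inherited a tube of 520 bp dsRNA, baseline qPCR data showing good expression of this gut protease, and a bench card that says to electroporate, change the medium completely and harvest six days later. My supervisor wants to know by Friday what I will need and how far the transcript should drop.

Above all, I must leave the dsRNA with the worms for the whole six days. At this age, continued exposure does most of the silencing, probably because the gut begins ingesting almost immediately. The card's medium change would throw my dose away and leave perhaps 0–15% knockdown. Even a tegument gene would only fall by about half. With a plain soak I can forecast upwards of 75% for both kinds of target.

So I won't book the electroporator for routine work. Each well needs roughly 400 worms, 30 µg of dsRNA and 1 ml of Basch Medium 169 with 5% serum. I won't substitute RPMI, in which most would die within a week. I also need an irrelevant dsRNA, plus primers outside the dsRNA fragment so that residual template isn't counted as message.

Friday's forecast will be provisional, because laboratories disagree about delivery and the evidence is narrow. I'll check it with a pilot that puts soaked worms next to worms treated according to the card, with matched controls for both.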